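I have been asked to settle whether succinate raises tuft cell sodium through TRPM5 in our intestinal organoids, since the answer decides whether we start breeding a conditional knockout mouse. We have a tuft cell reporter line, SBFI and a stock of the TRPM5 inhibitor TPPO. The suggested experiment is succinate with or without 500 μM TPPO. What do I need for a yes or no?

I could not defend a no from those two conditions. In HGT-1 gastric cells, this much TPPO raises the SBFI signal on its own, and adding it to caffeine gives roughly twice the response, yet silencing TRPM5 takes most of caffeine's effect away. The extra signal might come from other ion channels or from the vehicle. Tuft cells need not share the problem, so I will look directly.

I need matched vehicle, succinate, TPPO only and both together, all from one organoid batch. I will use 500 μM and two lower concentrations, and image unloaded organoids with TPPO for background.

A usable dose has to be high enough that I expect block while disturbing neither resting signal nor background. If I find one, I will set (both − TPPO) against (succinate − vehicle), and a drop will support TRPM5. If I do not, I will knock down TRPM5, confirm the loss, and compare succinate responses with mock and non-targeting controls.

I am booking the microscope for the full dose series and holding the mouse order until then.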